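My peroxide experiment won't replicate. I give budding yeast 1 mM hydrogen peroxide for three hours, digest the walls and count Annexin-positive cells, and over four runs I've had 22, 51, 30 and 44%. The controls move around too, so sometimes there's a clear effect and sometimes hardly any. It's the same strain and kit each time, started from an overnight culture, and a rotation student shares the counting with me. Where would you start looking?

I'd start with the wall digestion and the scoring, because your controls move too. Digestion can itself make yeast Annexin-positive, while underdigestion keeps the probe from reaching the membrane. Wall resistance also changes with growth phase, so variable overnight cultures could be behind it.

Before another run, check the counting, since that only takes an hour. Have both of you score the same coded images from the 22% and 51% runs, or a fresh slide if you saved none. If you differ by more than about five percentage points, agree on a fixed threshold and example images. If you both reproduce the gap, it arose at the bench.

Check whether either of you counts small spots. Untreated yeast can expose phosphatidylserine at bud scars, so counts may shift with the scorer and the proportion of mothers. Co-stain a control with Calcofluor white to see whether your strain does this. If so, ignore Annexin spots at chitin rings, which are scars, but keep those at chitin spots, which can mark wounds. Tally uniformly stained cells separately.

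Next, standardize the culture. Dilute the overnight to an OD600 of 0.1 and treat at 0.5, keeping the volume and shaking constant. Stationary cells resist peroxide, and denser cultures clear it faster. Using that culture, digest treated and untreated cells for 15, 30, 45, 60 and 90 minutes with a fixed cell number and one aliquoted enzyme batch. Choose the shortest time at which about 80 to 90% lyse when a test drop is diluted into water, while scars remain visible and untreated cells stain little outside them. Keep 1.2 M sorbitol in the digestion, wash and binding buffers, spin gently and don't vortex.

The peroxide comes last, because it can't explain shifting untreated controls. Dilute it fresh each time and replace the bottle if it's old.

For the next run, split each culture into three separate digests and score at least 300 cells from each, blind. Scatter between digests beyond about five points suggests handling, whereas tight replicates that shift between days suggest the culture or reagents. Include propidium iodide and report double positives separately, since Annexin also enters broken cells. Compare each treatment with its same-day control.

Plate some cells for colony counts before digestion, too. If survival is steady while Annexin swings, the staining workflow is at fault, and you have a dependable measure of killing to fall back on.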